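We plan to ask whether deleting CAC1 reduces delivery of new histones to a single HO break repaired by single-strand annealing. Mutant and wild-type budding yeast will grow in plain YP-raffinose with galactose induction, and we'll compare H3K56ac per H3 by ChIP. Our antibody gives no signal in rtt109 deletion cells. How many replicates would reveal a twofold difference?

Most people would query the antibody, but your rtt109 control answers that. My concern is that you're inferring delivery from an amount, which also depends on removal. At some fly chromatin boundaries, the histone variant H3.3 suggests brisk replacement where turnover is actually low, possibly because it lingers. Your marker errs the other way: if it vanishes quickly, both strains will look inactive and you'll wrongly dismiss CAC1.

Sirtuins appear to erase H3K56ac so fast that even the wild-type trace stays roughly flat, so replicates won't rescue this design. Pilot both strains with and without 25 mM nicotinamide, a sirtuin inhibitor, present from before reassembly. Include an uncut locus, and sample closely as each strain's repair product appears, because the rise is transient even with inhibitor. Then calculate replicates from the size and scatter of the treated wild-type peak.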